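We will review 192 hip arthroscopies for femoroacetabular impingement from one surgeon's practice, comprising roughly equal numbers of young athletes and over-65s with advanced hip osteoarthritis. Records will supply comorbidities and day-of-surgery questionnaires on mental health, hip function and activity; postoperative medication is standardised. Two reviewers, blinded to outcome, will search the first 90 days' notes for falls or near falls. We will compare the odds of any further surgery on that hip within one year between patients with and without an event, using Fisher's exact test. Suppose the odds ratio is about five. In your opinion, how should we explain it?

I first ask who the fallers would be. They will probably be mostly the over-65s with advanced osteoarthritis, who have worse hip function, balance, vision and hearing. Arthroscopy often fails in such hips, and early conversion to hip replacement counts as further surgery. Comparing fallers with non-fallers therefore partly compares old arthritic hips with young athletic ones. One surgeon, standard medication and blinded reviewers do not cancel that difference, and Fisher's test does not adjust for it.

Could it be large enough? As a rough illustration, if falls and reoperation each affected 40% of the older group and 4% of the athletes, I get a pooled odds ratio near 2.7 with no link within either group. Reaching five from the group split alone takes more extreme rates, but differences in severity among the older patients would add to it, and the confidence interval will be wide.

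I also wonder about reverse causation. A failing hip gives way and prompts extra visits, where near falls get recorded. That could plausibly supply some of the remainder.

I would explain an odds ratio of five as probably substantially inflated by case mix, with falls marking patients already likely to need more surgery. It would not show that falls damage the repair. I would report the two groups separately, calculate a Mantel-Haenszel estimate if their odds ratios are compatible, and separate replacement from revision arthroscopy. As event numbers allow, I would also adjust for baseline function, mental health and activity. Only an association persisting within groups, with falls preceding deterioration, would suggest that falls themselves contribute.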